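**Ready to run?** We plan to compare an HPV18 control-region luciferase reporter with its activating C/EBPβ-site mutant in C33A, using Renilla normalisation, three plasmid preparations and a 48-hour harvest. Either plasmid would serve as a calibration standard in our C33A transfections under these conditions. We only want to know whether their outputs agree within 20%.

**Best answer.** You are measuring in a single established line, and such lines can lack machinery, making a working component look idle. That misleads when the result is taken to describe other cells.

It can happen with this very mutation, which may do almost nothing in C33A while cutting activity about fourfold in HeLa, possibly because C33A is short of the chromatin remodellers BRM and BRG1. Labs disagree, so anyone estimating the site's biological importance should check their host with a known activating-site mutant.

Your standard, however, will only be used in C33A. If the line hides the site's contribution, it will do so in your calibrations too, and the answer remains correct. Run it as planned, and accept the plasmids as interchangeable if the 90% confidence interval for their ratio lies within your margin.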